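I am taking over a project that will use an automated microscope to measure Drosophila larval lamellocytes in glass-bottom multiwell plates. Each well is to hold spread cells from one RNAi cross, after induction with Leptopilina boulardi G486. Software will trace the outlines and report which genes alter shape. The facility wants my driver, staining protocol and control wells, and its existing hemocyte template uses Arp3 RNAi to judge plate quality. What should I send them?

Each well's score comes from a chain of events: Gal4 drives a hairpin, the target protein declines, the cell spreads, and software traces its edge. A control well stands out only if the protein is lost and the outline depends on it. Automating the microscope changes neither requirement.

That rules out the template's control. Arp2/3 or WAVE knockdown deforms plasmatocytes but leaves lamellocytes looking normal, so good plates would be rejected. Knockdown of frl, Rac2 or Cdc42 makes lamellocytes stellate, which the software can register as lower circularity. For depletion I will rely on Tep4-Gal4, a driver known for progenitors that also gives effective RNAi in lamellocytes.

My protocol will run as follows.

1. I will cross Tep4-Gal4 (BDSC 76750) at 25°C to at least two lines per gene, plus frl RNAi (VDRC 34412) and luciferase RNAi (BDSC 31603).
2. After 48 hours, I will swap the parents for 5–8 female and 3–5 male wasps and leave those for two days.
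3. I will select wandering third instars with melanized injection sites and bleed them into Schneider's medium with 10% FBS.
4. The cells will spread for one hour at 25°C on glass coated with 0.5 mg/ml concanavalin A.
5. I will fix them for 15 minutes in 4% paraformaldehyde, rinse briefly in PBS with 0.1% Triton X-100, and wash three times in PBS.
6. Anti-Atilla (1:100) goes on for two hours, followed by secondary antibody (1:1000) and phalloidin (1:100) for one hour. Where antibodies exist, I will stain for the target too.
7. The software will select Atilla-positive cells and calculate 4π × area/perimeter² across three biological replicates.

I will send the facility a Tep4-Gal4 layout with frl and luciferase wells on every plate, and ask them to pass plates on the drop in circularity between those two controls.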